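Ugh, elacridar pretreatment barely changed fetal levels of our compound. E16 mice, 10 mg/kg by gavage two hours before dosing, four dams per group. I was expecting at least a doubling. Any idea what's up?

My best bet is that too little elacridar reached the placenta. It dissolves poorly and is absorbed slowly, so 10 mg/kg orally can inhibit gut P-gp without fully blocking it elsewhere, and two hours is early. Try 100 mg/kg orally about four hours ahead, freshly suspended in 0.5% hydroxypropyl methylcellulose with 1% Tween 80, or 5 to 10 mg/kg intravenously, properly solubilised, 30 minutes ahead.

The next possibility is that efflux barely limits your compound's transfer. A weak, highly permeable substrate may hardly move. Even good substrates such as digoxin appear to bypass mouse placental P-gp through gap junctions between the two syncytial layers. Suspect that if yours is poorly membrane-permeable and narrow (provisionally, under about 1.4 nm in minimal projection diameter). Four dams could also hide a 1.5-fold effect, so use six to eight and compare fetus-to-maternal-plasma ratios, averaged by litter. Sample fairly early, around 30 to 60 minutes after an intravenous dose.

The quickest check is maternal brain, if you kept it. A big rise in the brain-to-plasma ratio means elacridar worked and the placental effect is probably just small. No rise means either too little inhibitor or a poor substrate, and measuring elacridar in leftover plasma will help separate those.

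Next round, add a few dams given paclitaxel with and without elacridar as a positive control, since it is bulky and lipophilic enough to meet the pump. If that shifts and your compound doesn't, P-gp probably isn't a major barrier for it in the mouse placenta, which Abcb1a/b;Abcg2 knockouts could confirm while also covering BCRP.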